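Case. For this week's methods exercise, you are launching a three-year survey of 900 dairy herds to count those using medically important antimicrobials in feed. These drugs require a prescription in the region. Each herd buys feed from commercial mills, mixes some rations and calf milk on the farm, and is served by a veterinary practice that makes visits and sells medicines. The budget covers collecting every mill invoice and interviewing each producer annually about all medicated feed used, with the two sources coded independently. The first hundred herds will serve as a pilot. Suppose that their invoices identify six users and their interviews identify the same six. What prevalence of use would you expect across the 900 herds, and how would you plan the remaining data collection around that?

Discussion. Six users in a hundred suggests 54 among 900 herds, with a sampling interval of roughly 2 to 13 percent. Whether that describes all use depends on which routes into feed the two sources can see.

A drug added at the mill is prescribed, blended, invoiced and delivered as labelled medicated feed. It appears in the paperwork, and the producer knows it by that name. Both sources should catch it, as they apparently did.

A drug sold by the veterinary practice travels differently. It arrives as a tub of powder and is stirred into calf milk or a home-mixed ration, so no mill records it. The interview covers all medicated feed and could in principle catch it. However, the producer may think of this as treating calves, may not regard milk as feed, or may leave the job to a calf rearer. The same herd would then be missing from both sources, and independent coding could not restore it.

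The prescription requirement does not close this gap, since the practice can both prescribe and supply. An unrepresentative first hundred could shift the estimate, but nothing stated suggests that, and surveying all 900 resolves it. The telling detail is that the interviews found nobody beyond the invoices. Either almost no herds medicate solely on the farm, or the question misses those that do. General knowledge of calf rearing, where antimicrobials are often given in milk, favours the second reading, although the pilot cannot establish it.

The expectation is therefore about 6 percent for mill-supplied use and probably more in total, possibly several times more. The agreement does not justify relying on invoices alone.

Before expansion, veterinary prescribing and sales records should be obtained for the pilot herds, including the 94 apparent non-users, and each oral antimicrobial followed up by asking how it was given. Interviews in all herds should ask by product name what goes into milk and rations. If the records reveal additional users, their collection should extend to all 900, funded by reducing mill invoices to a sample.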